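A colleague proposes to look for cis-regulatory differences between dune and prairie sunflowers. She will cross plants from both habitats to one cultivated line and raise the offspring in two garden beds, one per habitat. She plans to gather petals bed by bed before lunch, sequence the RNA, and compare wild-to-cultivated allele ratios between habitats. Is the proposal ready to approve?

The beds need rearranging, because habitat would be inseparable from both location and picking time. Sharing a cell protects two alleles only from influences that scale them equally. In leaves of field-grown maize hybrids, a minority of genes, amounting to hundreds, vary in ratio with collection order within about an hour and a half. Whether sunflower petals do so is not established, so she should mix the groups and check.

She should plant dune and prairie offspring side by side in randomised blocks, pick in planting order, and note sequence, time, picker and position. After reference-bias filtering, she should plot habitat against sequence and position to verify overlap. Each gene's log2(wild/cultivated) is then regressed on habitat, block, picker, a cubic in sequence within picker, and any design covariates, weighted for the precision its read count gives. Her report should count the sequence-dependent genes as well as the habitat-dependent ones.

Adding these terms to the two-bed design would not reliably rescue it. I would approve the proposal only with the paired layout.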